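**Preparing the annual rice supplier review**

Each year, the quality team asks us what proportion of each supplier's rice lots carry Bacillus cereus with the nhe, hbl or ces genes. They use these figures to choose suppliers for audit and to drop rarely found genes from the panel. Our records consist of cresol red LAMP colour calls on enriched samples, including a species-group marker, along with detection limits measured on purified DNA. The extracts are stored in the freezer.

1. **Check each gene in rice before counting anything.** Spike replicate target-free portions with 1 to 10,000 CFU in tenfold steps, then enrich and extract. One primer set may amplify in rice extract without acidifying enough to change the dye, making a common gene look rare. Purified DNA cannot exclude this.
2. **Read the series by colour, gel and qPCR.** Flag genes with a worse colour limit. A ladder from an unchanged tube shows that the dye missed product. Open tubes away from setup to prevent carryover.
3. **Retest the archive.** For marker-positive lots, run qPCR on every colour-negative gene that is flagged or unvalidated. Otherwise, a supplier could escape audit because its lots carry the poorly detected gene.
4. **Calculate prevalence from the corrected calls.** Divide positive lots by lots tested and give a confidence interval. Do not borrow a correction factor, since losses depend on the primer set and food.
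5. **Postpone decisions that rest on unconfirmed negatives.** Those counts may be too low to justify dropping a gene. Genes that match qPCR in rice can be counted as recorded.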